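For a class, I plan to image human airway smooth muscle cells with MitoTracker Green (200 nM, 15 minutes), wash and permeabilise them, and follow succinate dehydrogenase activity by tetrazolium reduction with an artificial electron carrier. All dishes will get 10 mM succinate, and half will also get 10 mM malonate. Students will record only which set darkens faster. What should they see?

You might fear that succinate will outcompete the inhibitor, but your concentrations are equal, and malonate binds the enzyme more tightly.

I also notice that every dish is labelled in the organelle being assayed. A measuring aid can move the baseline, as when bafilomycin, used to gauge cellular recycling, itself raises a signal that initiates it. That misleads when the baseline is taken as natural. Your staining does lower this enzyme's maximal rate, despite washing and the carrier, so native values paired with volume would call for matrix-targeted GFP, which has no detectable effect on activity but gives larger volume densities.

Your students, though, are only ranking two equally stained sets. Stained cells retain readily measurable activity, and malonate inhibits what remains. Go ahead with MitoTracker as planned, and expect the dishes without malonate to darken clearly faster.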